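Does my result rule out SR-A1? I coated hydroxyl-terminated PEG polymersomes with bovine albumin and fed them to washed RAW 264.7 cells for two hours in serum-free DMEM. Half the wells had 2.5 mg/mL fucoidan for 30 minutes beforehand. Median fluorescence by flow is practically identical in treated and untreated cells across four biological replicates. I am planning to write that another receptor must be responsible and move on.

You cannot rule it out until you know what fucoidan does to the same polymersomes without albumin. Under your conditions, expect their uptake to go up. If fucoidan also boosts uptake of your coated particles while blocking their receptor, the net change could easily be zero.

Repeat the experiment with four groups side by side: bare plus vehicle, bare plus fucoidan, coated plus vehicle and coated plus fucoidan. Keep the washes and serum-free DMEM, which stop bare particles from collecting protein. Any other surface you try needs its own four groups, as the boost is not peculiar to hydroxyl. Include a fucoidan titration for both preparations, and take it to saturation, because lower doses can miss inhibition.

From every median, remove the background of cells given the same treatment but no particles. Work out R = fucoidan median / vehicle median for each preparation in each replicate. To see whether the responses differ, test the coating × fucoidan interaction on log fluorescence.

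With R(bare) above 1, there are three main readings:

- An R(coated) below 1 is a reversal, which supports recognition of the protein.
- An R(coated) near 1, like yours, may reflect hidden blockade.
- An R(coated) about as high as R(bare) offers no sign of recognition.

You can quote R(coated)/R(bare), but don't convert it into a percentage of uptake through SR-A1. It presumes an equal boost for both and has not been validated for that use.

Also verify that your dose leaves viability and surface SR-A1 intact. Use circular dichroism to see whether the albumin unfolds, which even a polar surface can cause, and zeta potential to look for charge shielding. Settle the receptor's identity with a blocking antibody or knockdown.

Why the boost happens is unknown, and support for it is thin, so let your own bare groups tell you its size.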